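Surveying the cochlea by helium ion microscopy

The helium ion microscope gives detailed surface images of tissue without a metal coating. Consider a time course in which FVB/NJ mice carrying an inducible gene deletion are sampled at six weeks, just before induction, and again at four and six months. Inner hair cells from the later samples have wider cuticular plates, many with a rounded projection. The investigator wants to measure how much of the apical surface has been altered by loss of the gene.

The baseline sample cannot answer this question, because the normal surface also changes. Wild-type FVB/NJ plates can widen and acquire a small knob by about four months, and may overhang supporting cells by six, despite good hearing. Like scanning electron microscopy, helium ion imaging shows only the exterior, where this change can resemble disease.

The essential step is to collect wild-type mice at every time point, matching background, induction treatment and cochlear position. Record apical area and knob presence separately at one viewing angle, and derive each age's criteria from its own controls. Then compare affected cells divided by cells examined between genotypes. A criterion that flags many older controls is probably measuring age.

Next, examine uncertain projections in radial sections by transmission electron microscopy. A normal older plate is dense and homogeneous, even in its overhang. A diseased plate may be interrupted or pushed to the cell border, with the apex bulging into the scala media.

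The normal change is documented in only one colony, so confirm it in your controls. Do not assume it in other strains or in outer hair cells.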